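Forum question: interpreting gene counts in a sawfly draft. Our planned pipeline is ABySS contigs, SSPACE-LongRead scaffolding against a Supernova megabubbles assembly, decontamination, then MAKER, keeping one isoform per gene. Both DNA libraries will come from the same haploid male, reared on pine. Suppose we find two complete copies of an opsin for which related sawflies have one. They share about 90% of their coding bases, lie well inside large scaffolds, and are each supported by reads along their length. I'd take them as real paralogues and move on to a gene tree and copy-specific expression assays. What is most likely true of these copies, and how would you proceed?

The ordinary reading is that two complete, well supported copies are paralogues. If they turned out to be one gene, how could this pipeline have doubled it? My first suspect is the megabubbles output, which keeps alternative haplotypes as separate sequences and could pass that redundancy to the scaffolds. But both libraries come from one haploid male, so there is no second allele to retain. Even if he were an unrecognised diploid male, 10% coding divergence would be extraordinary for opsin alleles.

Could scaffolding manufacture the copy? SSPACE-LongRead orders and joins existing ABySS contigs, so it could misplace a gene, but it would not introduce roughly a hundred coding differences. Sequencing error would not produce them with consistent read support either, and at 90% identity most reads should distinguish the copies. A gene split across scaffold ends does not fit two complete interior models, and keeping one isoform per gene removes splice variants from the count.

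That leaves foreign DNA. Pine cannot supply an animal opsin. A parasitoid could, but I would expect its sequence to be much more divergent and to lie on separate, probably poorly covered scaffolds. Large scaffolds that survive decontamination make this remote.

None of these routes explains the observations as well as a duplication does, so I am quite confident that the copies would be real paralogues. I would go ahead with the gene tree, including the related sawflies to place the duplication, and then run the expression assays with primers targeting sites where the copies differ.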